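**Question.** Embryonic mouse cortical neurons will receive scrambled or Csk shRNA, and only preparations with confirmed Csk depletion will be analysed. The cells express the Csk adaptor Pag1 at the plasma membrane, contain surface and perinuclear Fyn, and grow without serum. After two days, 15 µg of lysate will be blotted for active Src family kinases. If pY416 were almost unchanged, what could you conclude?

**Model answer.** Failed knockdown is the obvious worry, but depletion will have been confirmed. More telling is that the sample pools distinct populations. Where only one responds, the others pull the overall change towards zero, just as mixing early and late melon sprouts obscures a salt response limited to one harvest.

Here Csk chiefly restrains surface kinase, while perinuclear Fyn probably carries on as before. You could conclude that the total changes little, but "no activation" would be unjustified.

Csk knockdown can activate these kinases near the membrane despite a nearly constant lysate signal. To test this, surface-biotinylate intact neurons at 4°C, quench with glycine, and lyse in 1% Triton without SDS to preserve kinase binding to surface proteins. Measure pY416 in the streptavidin pull-down and its input. Divide each knockdown's pull-down-to-input ratio by its paired control's, and test those values against one.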